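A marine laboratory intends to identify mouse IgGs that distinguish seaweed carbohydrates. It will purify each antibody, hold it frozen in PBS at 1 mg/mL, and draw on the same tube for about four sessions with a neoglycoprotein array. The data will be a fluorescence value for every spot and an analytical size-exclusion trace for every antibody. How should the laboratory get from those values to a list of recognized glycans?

Freeze–thaw cycles in plain PBS can give IgG array signals that it did not originally have. For a given spot after n cycles, write

S(n) = U + A(n),

where U is the unfrozen signal and A(n) is the change on freezing. At vulnerable spots, A grows with n. It affects some spots and spares others, so it mimics specificity and survives uniform background subtraction. Size-exclusion traces can look normal throughout, so A must be measured on the array.

Reserving unfrozen antibody supplies U. At matched concentrations,

A(4) = S(4) − U.

Measure this for plain and stabilized portions, including a protein-specific IgG to help reveal this array's vulnerable spots. Dinitrophenylated albumin and the α2-8, α2-4-linked Kdo trisaccharide are the first to inspect.

To shrink A, add 0.2 M trehalose before freezing. One volume of 1 M stock plus four of antibody gives that level and leaves 0.8 mg/mL IgG. Single-use aliquots at −80 °C then hold n at one.

If stabilized portions match clean unfrozen ones, build the glycan list from them. Otherwise, try 1% bovine serum albumin or work unfrozen.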